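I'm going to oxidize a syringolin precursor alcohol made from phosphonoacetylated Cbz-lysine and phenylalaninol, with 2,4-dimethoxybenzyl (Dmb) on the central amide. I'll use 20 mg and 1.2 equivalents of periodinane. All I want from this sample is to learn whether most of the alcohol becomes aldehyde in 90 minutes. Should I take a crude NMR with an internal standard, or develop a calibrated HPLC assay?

You have a bulky substituent beside a reactive end, which can impede whatever must attack there. In these precursors, central Dmb can prevent the subsequent olefination, probably by hindering the aldehyde. Anyone who wants the ring should install it on the lysine ε-nitrogen, by reductive amination before phosphonoacetylation.

That failure could mislead you only if you judged oxidation by how much ring formed. You are measuring the aldehyde itself, so its later reluctance to cyclize cannot change your answer. Use the compound as planned, take the crude NMR, and integrate the aldehyde proton against your standard.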